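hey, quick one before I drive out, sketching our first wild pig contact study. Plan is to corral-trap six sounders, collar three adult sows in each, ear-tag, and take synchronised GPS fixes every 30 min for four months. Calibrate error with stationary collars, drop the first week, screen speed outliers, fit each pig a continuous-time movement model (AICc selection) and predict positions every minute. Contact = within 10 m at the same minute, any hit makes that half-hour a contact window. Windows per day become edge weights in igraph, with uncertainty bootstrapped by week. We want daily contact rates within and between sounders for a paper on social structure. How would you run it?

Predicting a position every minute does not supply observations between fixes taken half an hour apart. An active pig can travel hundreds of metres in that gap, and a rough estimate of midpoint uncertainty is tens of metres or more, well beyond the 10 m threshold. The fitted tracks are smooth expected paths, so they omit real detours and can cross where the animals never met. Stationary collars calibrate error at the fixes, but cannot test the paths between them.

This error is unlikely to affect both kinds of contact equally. Sows from different sounders have few observed contacts, so interpolation has room to add links, which should be labelled as inferred. Sounder mates have many observed contacts, and the untested assumption is that these survive processing. Each track is fitted alone and may depart from its fixes by roughly the GPS error, which is comparable to the 10 m threshold. On the other hand, smoothing removes noise, and a window needs only one close minute.

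Those principles do not give the net effect, which has been found only by experiment and rests on limited data. Contact rates between group-mates can fall below the raw rates, and losses can outweigh gains. Small, persistent shifts between separately smoothed tracks are the probable cause, although that is not established. A paper on social structure could thus understate cohesion within sounders, and bootstrapping weeks would not expose the problem.

Keep the field design, but build a second set of half-hour contact windows directly from the synchronised fixes, using the same 10 m rule. Compare the two daily rates for every pair, separating pairs within sounders from those between them. Use interpolation to identify rare links, and report raw rates beside it wherever it removes contacts between companions.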